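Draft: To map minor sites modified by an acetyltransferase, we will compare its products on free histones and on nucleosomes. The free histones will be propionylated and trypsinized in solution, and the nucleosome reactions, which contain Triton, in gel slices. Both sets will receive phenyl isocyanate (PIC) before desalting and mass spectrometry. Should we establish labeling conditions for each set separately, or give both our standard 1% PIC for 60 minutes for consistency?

Comments: The two arms reach a shared reaction by different paths. Equal treatment need not give equal conversion, because each path leaves different things in the tube. A difference in preparation can then pass for a difference in biology.

In this design, the nucleosome peptides would lose more signal to unlabeled forms, conceivably because gel carryover competes for PIC. Minor sites could go undetected and be reported as protected by the nucleosome.

Set the conditions separately. The standard recipe suits the solution digests but labels gel-extracted peptides incompletely, and added time alone should not be presumed sufficient. For the gel arm:

1. Extract with 50% and then 100% acetonitrile, omitting formic acid.
2. Concentrate below 3 µl, bring to 9 µl with water, and add 1 µl of 1 M triethylammonium bicarbonate.
3. In a fume hood, add 3 µl of fresh 5% (v/v) PIC in acetonitrile.
4. Incubate for 90 minutes at 37 °C.
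5. Search with PIC as variable, and check that labeling resembles the solution arm's before comparing sites.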